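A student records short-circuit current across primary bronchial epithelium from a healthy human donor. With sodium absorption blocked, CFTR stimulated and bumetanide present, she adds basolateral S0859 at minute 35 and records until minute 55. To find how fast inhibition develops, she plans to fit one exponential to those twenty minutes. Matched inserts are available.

Her window starts at addition, when S0859 briefly raises current in these cultures.

**Why does that matter?** The rise masks early inhibition and distorts the fit. It survives CFTR block and is inhibited by CaCCinh-A01, suggesting calcium-activated chloride channels.

**What should she do?** She should time it in CFTR-blocked inserts and fit after it ends. Alternatively, she can use CaCCinh-A01 after confirming that it abolishes the rise without reducing CFTR current.

**May she subtract the blocked response?** She may only if it returns to baseline. Otherwise, subtracting a sustained fall removes true inhibition.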